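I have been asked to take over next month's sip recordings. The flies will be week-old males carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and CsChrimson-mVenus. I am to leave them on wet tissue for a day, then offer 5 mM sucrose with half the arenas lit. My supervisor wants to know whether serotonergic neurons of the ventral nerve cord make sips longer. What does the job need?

A difference between lit and unlit flies will come from whichever cells carry the channel and receive light. Here, that means Trh-Gal4 cells free of Gal80. The design aims at the cord, but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons express too. So the longer sips this line gives after starvation come from a manipulation of three groups.

The SEL cells resemble sugar-responsive neurons in location and might encourage feeding, or the cord cells might prolong sips by slowing walking. Neither idea has been tested.

I need images of the tag in brains and cords from several of my experimental males. I will take full-driver positives and effector-free siblings at matching settings. That gives me a list of labeled cells, though it cannot tell me which ones matter.

If my supervisor needs a location, I will try blocking brain expression, verify that only that expression is lost, and compare both lines starved, lit and unlit. For now, my figure legend will name the cord, SEL and PLP neurons jointly.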